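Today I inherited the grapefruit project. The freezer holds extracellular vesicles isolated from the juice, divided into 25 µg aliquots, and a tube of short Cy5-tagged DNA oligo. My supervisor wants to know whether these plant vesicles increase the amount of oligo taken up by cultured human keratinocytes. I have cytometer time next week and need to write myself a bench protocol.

My instinct is to load the vesicles and ultracentrifuge off the excess oligo. With tens of micrograms, however, that one spin could remove nearly all the vesicle-associated signal, and I would wrongly dismiss the carrier. I will keep the excess and measure what it contributes.

1. I will combine one aliquot with 1 nmol of oligo in 20 µL of DMEM.
2. I will freeze it in liquid nitrogen, hold it at −80 °C for 10 minutes, thaw at 25 °C, and shake at 700 rpm for 10 minutes, for three cycles in all.
3. The whole mixture, unspun and unwashed, goes onto about 100,000 cells in a final 250 µL of medium. Any serum must be vesicle-depleted.
4. Comparison wells get the same buffer and 1 nmol of oligo without vesicles, also making 4 µM. I match what I added because most probably remains free. I also need untreated and lipofected cells.
5. After four hours, I will wash the cells and run the cytometer.
6. I will subtract free-oligo fluorescence from loaded-vesicle fluorescence and report the percentage of positive cells. A small difference calls for a vesicle titration. Even a large one cannot prove encapsulation or arrival in the cytosol.
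7. To confirm loading, I will capture a parallel prep on 4 µm aldehyde/sulfate latex beads, wash them at low speed, and check that oligo alone leaves beads dark.

The evidence against spinning comes from a single laboratory and may not carry over to grapefruit. I can compare bead fluorescence before and after a trial cleanup, remembering that bead positivity is not proportional to recovery. Staining a suitable vesicle marker would help distinguish lost vesicles from leaked cargo.

If keratinocytes readily absorb the bare oligo, or my supervisor needs the loaded dose, I must purify after all, using a larger batch with verified recovery.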